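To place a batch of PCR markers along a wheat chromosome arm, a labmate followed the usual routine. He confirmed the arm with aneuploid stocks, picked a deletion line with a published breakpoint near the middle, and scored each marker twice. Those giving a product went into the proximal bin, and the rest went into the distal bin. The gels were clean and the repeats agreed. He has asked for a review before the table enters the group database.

The proximal calls need more support. A cytological breakpoint shows where a chromosome ends, but does not prove that everything beyond it has left the genome. Any surviving piece will amplify in every repeat, and aneuploid controls will still give the correct arm.

He should add independent deletions on both sides of his breakpoint and include several known distal markers from across the region. After sorting the lines by retained length, he should verify that each marker missing from a longer arm is missing from all shorter ones. If one line reproducibly breaks that order for several markers, he should stop using it as a boundary, look up its other aberrations, and assign bins from the consistent lines. If losses nest, his original rule stands. Linkage positions offer a rough final check.

The standard stock 1AL6 illustrates the risk. Nominally broken at 0.56, it keeps some markers absent from 1AL3, broken at 0.61, so 1AL should be binned with 1AL3 and 1AL1 (0.17). That evidence is limited, and the frequency of wrong calls is unknown.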